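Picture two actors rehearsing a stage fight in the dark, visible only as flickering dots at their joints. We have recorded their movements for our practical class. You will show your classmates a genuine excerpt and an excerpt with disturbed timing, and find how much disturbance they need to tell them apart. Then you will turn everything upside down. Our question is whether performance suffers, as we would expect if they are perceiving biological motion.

People are better at spotting bad timing in an upright body when the error lies within a limb. For errors between intact limbs, orientation hardly matters. That may surprise you, since moving a whole arm against the legs sounds like the perfect test of whole-body perception. The likely reason is that both excerpts then look human. Break up the limbs, and only the genuine one does, which is a clue that inversion weakens.

So take three limbs with three joints apiece. Choose three random time shifts between −kS/2 and +kS/2, where S is the duration, about a second and a half, and k sets the strength. Give one to the shoulder, one to the elbow and one to the wrist. Now reshuffle those very same shifts for each remaining limb. Find the k that yields 75 percent correct in each orientation, and expect it to be about twice as large upside down.

We have only modest evidence, from displays like ours. If you substitute a solitary walker, try out both kinds of scrambling first.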